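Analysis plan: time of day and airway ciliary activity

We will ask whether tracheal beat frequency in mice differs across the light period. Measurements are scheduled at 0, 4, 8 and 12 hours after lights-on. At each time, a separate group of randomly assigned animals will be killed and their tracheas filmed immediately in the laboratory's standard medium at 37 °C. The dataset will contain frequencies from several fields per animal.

We will average fields within each mouse and compare the four times by one-way analysis of variance, reporting differences with confidence intervals. A twelve-hour series can mislead when tissue spends those hours in a bath, where frequency falls without glucose and rises by about a third with it. In this design, the hours pass in the living animal, and every trachea is equally fresh when filmed. Holding time therefore cannot explain a trend. We will retain the standard medium and interpret the frequencies without stored-tissue controls or drift adjustment.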